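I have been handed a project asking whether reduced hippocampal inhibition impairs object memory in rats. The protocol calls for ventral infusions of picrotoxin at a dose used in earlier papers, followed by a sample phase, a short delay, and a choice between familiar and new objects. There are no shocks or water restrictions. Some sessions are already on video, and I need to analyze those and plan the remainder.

My first job is to find out what this dose does to our rats. Ventral picrotoxin described as subconvulsive can cause seizure signs in most animals without any aversive stress, and dropping from 150 to 100 ng per side may not solve that. It can also reduce sampling. A low score alone therefore cannot show me forgetting. The literature is inconsistent, so I need local evidence.

I will rescore the footage for wet dog shakes, facial twitching, wild running, clonic movements and falls. If I find any, I will pilot lower doses, watching from infusion through testing. I cannot rule out nonconvulsive seizures without electrical recordings.

Before unblinding, I will commit to excluding convulsions and exploration under 5 seconds in either phase, while reporting everyone's signs. Then I will compare sampling, line crossings and (novel − familiar)/(novel + familiar) between treatments, and examine each object's raw times. If the deficit comes with signs or less sampling, I will describe confounded novelty preference.

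I also want counterbalanced muscimol sessions. Dorsal inactivation can impair recognition after just a minute, so I cannot assume our delay bypasses the hippocampus.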